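How many plant virus genomes start replicating in one cell? Researchers deliver red and green reporters and count cells showing both. Assume equal contributions when one colour is actually rarer, and the shortage of doubles gets blamed on too few founders. Estimating colour share and founder number together corrects this. A quantity we decline to estimate can hide its error inside the one we report.

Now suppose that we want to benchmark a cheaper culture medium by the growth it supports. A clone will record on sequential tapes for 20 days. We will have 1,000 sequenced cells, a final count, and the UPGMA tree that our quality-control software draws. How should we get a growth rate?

Notice the ready-made answers on offer. Accept them as certain, and the remaining parameters must pay for their mistakes. The counted sampling fraction resembles the assumed colour share, and growth resembles founder number. The tree is a second assumption, and a whole structure this time, so freeing one number won't suffice. Keep its topology while an editing model re-dates it, and growth can more than double, probably because misplaced cells push divisions early. The evidence is limited, but we could end up endorsing a poor medium.

So infer topology and times jointly, allowing about two weeks. Failing that, multiply each UPGMA branch by 20 over the root height and hold those dates. Estimate the sampling fraction too, because fixing it can bias growth. Then take the net rate, r, and see whether exp(20r) approaches the counted population.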